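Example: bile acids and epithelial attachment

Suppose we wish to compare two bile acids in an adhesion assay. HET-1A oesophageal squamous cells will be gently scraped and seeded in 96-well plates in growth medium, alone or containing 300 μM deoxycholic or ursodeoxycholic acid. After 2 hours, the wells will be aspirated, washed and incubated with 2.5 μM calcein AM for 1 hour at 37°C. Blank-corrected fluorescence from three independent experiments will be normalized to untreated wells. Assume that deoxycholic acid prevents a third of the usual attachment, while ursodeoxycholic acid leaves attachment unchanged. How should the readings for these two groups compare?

I start with what makes a well fluoresce. Calcein AM is cleaved by intracellular esterases and retained behind intact membranes, so after washing, the signal is approximately proportional to the number of live, attached cells. With equal seeding, losing a third of the attachment should remove about a third of the blank-corrected signal.

My main question is whether deoxycholic acid, being a detergent and capable of inducing apoptosis, would also lower the signal by killing cells. At 300 μM it is roughly tenfold below its critical micelle concentration, which lies in the low millimolar range, so wholesale membrane solubilization is unlikely. Apoptosis becomes more of a concern with higher doses or longer exposure, whereas this treatment lasts two hours, and cells in the earliest stages of apoptosis generally still retain calcein. To drag the reading from two-thirds down to a half, a quarter of the cells that did attach would have to lose their signal by the time of reading. I would expect a much smaller loss here. A viability stain on parallel unwashed wells would document that, but it does not alter my prediction.

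I also wonder whether the bile acids could interfere with dye loading or fluorescence. They are aspirated and washed away before calcein AM is added, so little remains to do so. Any injury from scraping is shared by all groups and should largely cancel on normalization.

I therefore expect the deoxycholic acid wells to read about 67% of untreated and the ursodeoxycholic acid wells about 100%. The deoxycholic acid group should give roughly two-thirds of the fluorescence of the ursodeoxycholic acid group, reflecting fewer attached cells.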